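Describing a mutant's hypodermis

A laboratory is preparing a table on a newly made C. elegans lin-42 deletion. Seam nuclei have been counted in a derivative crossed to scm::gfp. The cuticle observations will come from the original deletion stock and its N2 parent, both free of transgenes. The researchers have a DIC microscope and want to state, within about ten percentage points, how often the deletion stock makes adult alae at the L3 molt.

The first thing to settle is which animals supply the alae figure. Integrated multicopy hypodermal reporters can strongly suppress precocious alae, and a lin-42 null carrying scm::gfp may show almost none despite having normal seam cell numbers. A frequency from such a strain cannot stand for the unmarked mutant without a direct check. Here, however, the fluorescent derivative supplies only the cell counts. Alae will be scored in the very stock being described, which has no reporter, so ordinary scoring is correct and no marker comparison is needed.

1. Hatch mutant and N2 eggs onto food at low density. Keep the plates well supplied, because starvation suppresses lin-42 phenotypes.

2. Allow for early arrest. If the deletion behaves as a null, expect to lose about three quarters of the animals as young larvae. A fraction near one half takes about 100 scored animals to estimate within ten percentage points, so plate more than 400 mutant eggs.

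3. Follow several individuals through their molts to validate a staging landmark. In lin-42 nulls that continue growing, vulval invagination identifies the L3 molt.

4. Examine animals at that stage by DIC, which shows alae without fluorescence. Enter each as having absent, partial or complete alae. Score N2 at its own L3 molt in the same way.

5. Calculate overall penetrance by adding the partial and complete classes and dividing by the number scored. Calculate the complete fraction separately, since alleles that agree on the first measure may differ greatly on the second.

6. Give a confidence interval for each fraction, and compare each with N2 using Fisher's exact test.

These values can go into the table as the penetrance of the deletion among animals reaching the L3 molt. A footnote should identify the strain used for each column, so that readers know the seam counts came from the marked derivative.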